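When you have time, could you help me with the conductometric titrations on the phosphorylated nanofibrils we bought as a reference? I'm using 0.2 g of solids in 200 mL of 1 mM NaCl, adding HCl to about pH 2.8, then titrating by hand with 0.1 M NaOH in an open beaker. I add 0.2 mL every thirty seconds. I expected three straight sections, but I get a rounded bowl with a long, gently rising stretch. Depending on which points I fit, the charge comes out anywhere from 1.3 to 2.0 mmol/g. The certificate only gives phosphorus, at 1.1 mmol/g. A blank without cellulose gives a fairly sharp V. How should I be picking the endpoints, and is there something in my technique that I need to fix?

The rounded bowl is largely real. Each phosphate monoester has two acidic protons: the first overlaps with your excess HCl, and the second gives the gentle rise. Your phosphorus content allows up to 2.2 mmol/g, or less if some groups are crosslinked or condensed. The sharp blank suggests your setup is sound.

The main fix is to slow down, because fibrils equilibrate slowly. Add 0.1 mL at a time and wait for a steady reading. Use fresh, standardized NaOH, cover the beaker, ideally under nitrogen, and continue to about 12 mL.

Correct conductivity for dilution, then fit the steep fall, gentle rise and final steep rise, excluding the bends. Log pH too, expecting intersections near pH 4 to 5 and 9 to 10. The gap mainly counts the second proton, so expect about 2.2 mL, or 1.1 mmol/g. Your current fits probably include varying amounts of the first.

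For total charge, convert the fibrils to the acid form with strong cation exchange resin, remove the resin, and titrate without HCl. The volume from zero to the second intersection should be up to about 4.4 mL. Run triplicates with the same fitting windows, and use the pH inflections if the bends remain ambiguous.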